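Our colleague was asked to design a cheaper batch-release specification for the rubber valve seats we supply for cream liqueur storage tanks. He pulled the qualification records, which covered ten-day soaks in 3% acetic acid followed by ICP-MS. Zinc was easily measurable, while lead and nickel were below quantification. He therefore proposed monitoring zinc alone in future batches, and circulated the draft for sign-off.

Review: These records cannot justify dropping lead and nickel. Cream liqueur is both dairy and alcoholic, whereas the data apply only to acidic, aqueous foods. Either metal can be barely detectable in an elastomer's acid extract and still exceed its limit in 50% ethanol. The proposed specification could pass batch after batch while ignoring the metal that matters.

Requalify the compound first. Put separate replicate pieces into 3% acetic acid and into 50% ethanol, at 2 mL per cm², for ten days at 40 °C. Resist shortening this to a day, as lead can emerge late. Establish blanks and quantification limits for each liquid. Then set each element's higher result beside its limit, and base the monitoring panel on those margins. Retain acid, which is usually the tougher test for zinc.

Few formulations have been examined this way, so only testing ours will show how it behaves. If it fails, confirm that in the liqueur before withdrawing stock. Sign-off should wait for the ethanol data.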